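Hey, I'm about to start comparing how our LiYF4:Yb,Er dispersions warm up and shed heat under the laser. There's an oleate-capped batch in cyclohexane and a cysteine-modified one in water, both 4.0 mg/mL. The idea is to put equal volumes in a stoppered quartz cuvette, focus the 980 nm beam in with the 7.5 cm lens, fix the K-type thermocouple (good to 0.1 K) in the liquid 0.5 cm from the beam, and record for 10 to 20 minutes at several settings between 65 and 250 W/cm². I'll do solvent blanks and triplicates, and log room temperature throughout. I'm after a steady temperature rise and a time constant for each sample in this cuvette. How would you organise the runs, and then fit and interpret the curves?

Expect an approximately exponential rise to a plateau. Alternate samples and blanks at each power, recording baseline, heating and complete cooling. Subtract room drift, then fit ΔT = ΔTss[1 − exp(−t/τ)] for heating and ΔTss·exp(−t/τ) for cooling. ΔTss should scale with power, while τ, heat capacity divided by heat-loss conductance, stays nearly constant. Water absorbs appreciably at 980 nm, so only the excess over each blank belongs to the particles.

Could the offset thermocouple mislead you? It misses the hotter focus, but convection should spread heat in roughly tens of seconds, against several minutes for cuvette cooling. With its position fixed, it gives the cuvette-level rise and time constant you want.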